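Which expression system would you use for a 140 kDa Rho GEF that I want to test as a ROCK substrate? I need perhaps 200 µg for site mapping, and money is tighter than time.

I'd use transient transfection of HEK293T cells with PEI, assuming you have tissue culture. Large Rho GEFs often come out insoluble or clipped from E. coli, and PEI costs almost nothing.

Try a Twin-Strep or FLAG tag and one 15 cm dish, using about 20 µg DNA and 60 µg PEI and harvesting at 48 hours. Estimate the yield against BSA on a gel, then scale up. Ten to twenty dishes is a reasonable guess, but mass spectrometry needs only a few micrograms per condition, so you may need far fewer.

The catch is that the protein arrives already phosphorylated. Treat it with lambda phosphatase on the beads, wash thoroughly, then add ROCK and ATP. Include ATP without ROCK to reveal copurifying kinases. If the GEF makes cells round up and detach, 10 µM Y-27632 during expression can help, and it washes out during purification.

Since you have time, a small E. coli trial alongside is worthwhile. Use an MBP fusion with a C-terminal His tag in Rosetta cells, induced with 0.1 mM IPTG overnight at 18 °C. If that gives soluble, full-length protein, switch, because it is cheapest and essentially free of background phosphorylation. Baculovirus is the fallback if both yield poorly, especially if a neighbouring lab already runs it.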